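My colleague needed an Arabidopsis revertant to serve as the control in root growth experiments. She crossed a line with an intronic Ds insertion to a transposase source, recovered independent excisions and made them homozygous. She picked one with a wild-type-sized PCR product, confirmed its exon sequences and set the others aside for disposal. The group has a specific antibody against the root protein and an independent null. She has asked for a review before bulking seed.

The chosen line has not yet been shown to be a revertant. An element can leave completely, with all exons intact, and the line can still lack protein, perhaps through a small change in an intronic regulatory sequence. Neither of her checks would reveal that, and a deficient control would mask the growth effect she wants to measure.

She should retrieve the other lines and immunostain roots from all of them, with wild type and the null in each batch. After confirming that the null lacks signal, she should measure background-subtracted mean intensity, S, in unsaturated images and calculate (S_line − S_null)/(S_wildtype − S_null). Her control must fall within normal wild-type variation for both staining and growth.

Consistently weak lines are potential alleles. She should cross them to the null to test complementation, attempt cDNA rescue, and then sequence the complete locus, including introns, against the parent. Conservation at an altered noncoding site would suggest a function without proving causation. The precedent is slim and comes from flies, but staining will settle the matter for her lines.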